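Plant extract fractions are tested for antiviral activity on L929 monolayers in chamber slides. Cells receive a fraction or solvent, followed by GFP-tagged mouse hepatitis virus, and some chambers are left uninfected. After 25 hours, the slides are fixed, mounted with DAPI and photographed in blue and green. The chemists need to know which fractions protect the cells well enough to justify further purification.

1. Start with the blue channel, merging neighbouring nuclei and keeping large clusters as syncytia. By 25 hours, some fused cells are dying and no longer green, so GFP scoring would count them as uninfected.
2. Tune the settings to capture syncytia identified by eye and almost nothing in similarly crowded uninfected chambers, because healthy nuclei also touch.
3. Overlay the green channel to learn how many syncytia it misses.
4. Send the chemists syncytium count and area, GFP area and nuclear count, because convincing protection means less fusion and fluorescence without cell loss.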